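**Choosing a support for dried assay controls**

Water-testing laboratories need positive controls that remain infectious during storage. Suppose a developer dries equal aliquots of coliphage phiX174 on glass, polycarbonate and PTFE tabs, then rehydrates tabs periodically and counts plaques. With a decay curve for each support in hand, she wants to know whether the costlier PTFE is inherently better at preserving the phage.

Each such curve begins with a drop settling into a footprint set by wettability. It spreads on clean glass and beads on PTFE, leaving the same dose at densities that can differ about fivefold. Because concentrated deposits outlast sparse ones, PTFE might win simply by making a smaller spot, a benefit that stronger stock on glass could also provide.

A fair test holds infectious units per wetted area constant. Where possible, apply one dose and volume to a fixed area on every support. Where liquid retracts, measure footprints photographically and calculate:

Concentration = desired density × footprint / aliquot volume.

For 20,000 units/mm² in 2 µL, a 3 mm² spot needs 30,000 units/µL, while a 10 mm² spot needs 100,000 units/µL. Doses and drying times will then differ and should be stated.

Prepare a second series at one tenth the density, and graph storage life against density on logarithmic axes. PTFE shows an advantage of its own only if its line lies above the others. This series also tests the density effect on plastics, where it is not well established.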